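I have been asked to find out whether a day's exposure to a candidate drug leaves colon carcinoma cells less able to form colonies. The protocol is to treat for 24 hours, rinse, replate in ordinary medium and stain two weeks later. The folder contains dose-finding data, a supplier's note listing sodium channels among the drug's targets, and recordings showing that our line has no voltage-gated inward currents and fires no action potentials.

Does the rinse worry me? It would in cells that fire, because they can compensate for a day of silence and become overactive on release. I would then have to keep the blocker present to learn whether growth needs firing. But this line is not excitable, so I expect no such rebound, and my question really is about the aftermath of a brief exposure.

I will follow the protocol as written, plating equal numbers of viable drug-treated and vehicle-treated cells and comparing colonies per cell plated across independent repeats.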